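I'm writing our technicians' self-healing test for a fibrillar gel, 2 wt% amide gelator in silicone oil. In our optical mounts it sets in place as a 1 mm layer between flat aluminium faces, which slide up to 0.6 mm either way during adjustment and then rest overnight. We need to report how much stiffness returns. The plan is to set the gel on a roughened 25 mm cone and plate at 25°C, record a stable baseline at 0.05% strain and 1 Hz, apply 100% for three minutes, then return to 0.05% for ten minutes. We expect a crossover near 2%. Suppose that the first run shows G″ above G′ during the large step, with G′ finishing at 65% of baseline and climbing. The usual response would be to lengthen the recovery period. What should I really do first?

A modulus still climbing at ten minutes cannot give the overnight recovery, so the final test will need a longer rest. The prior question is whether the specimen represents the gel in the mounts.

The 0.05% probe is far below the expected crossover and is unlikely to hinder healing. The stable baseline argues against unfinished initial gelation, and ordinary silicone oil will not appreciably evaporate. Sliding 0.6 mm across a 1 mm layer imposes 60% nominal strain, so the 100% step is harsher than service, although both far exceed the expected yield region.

The specimen's history matches as well. In both the rheometer and the mount, the gel sets where it will be sheared, so neither network starts out damaged by spreading or loading. The travel then limits service strain to 60%. How the gel heals after several hundred percent might be quite different, but the mounts never ask that of it.

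The cone strains the sample almost uniformly, as sliding flat faces do, and roughening helps to transmit that motion into the gel. With G″ above G′ during the step, the run is consistent with the intended yielding, and nothing reported suggests a fault in the measurement. The 65% figure is simply a reading taken before recovery had finished, and the final value has to be measured.

Lengthening the recovery period is therefore the right first move. A fresh sample should receive the same three minutes at 100% and 25°C, followed by monitoring at 0.05% and 1 Hz for the mounts' overnight rest, say 16 hours. If G′ reaches a plateau sooner, that shorter time can be standardized for routine runs. The report should give the percentage of the original baseline regained, together with the strain, its duration and the rest time, since the result applies to those conditions.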